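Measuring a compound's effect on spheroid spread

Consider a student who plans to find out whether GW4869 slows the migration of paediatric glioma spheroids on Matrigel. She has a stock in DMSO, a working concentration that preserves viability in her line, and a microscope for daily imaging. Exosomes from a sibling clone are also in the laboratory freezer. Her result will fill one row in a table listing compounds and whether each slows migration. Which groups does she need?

Two groups are sufficient: GW4869 and a matching concentration of DMSO. Plate similar spheroids for both, photograph them at the start, and image daily with the treatment present throughout. Divide each migrated area by the same spheroid's initial area, then compare the groups at matched times across independent runs. In paediatric glioma spheroids, slowing appears within two to three days, so imaging should cover at least that interval.

A larger design becomes necessary when donor exosomes are being judged. In diffuse midline glioma spheroids, a sibling clone's exosomes make no detectable difference to untreated cells, although they partly restore migration slowed by GW4869, which reduces exosome release. Before such a preparation is called inactive, it must be tested with and without the drug, and any recovery is read as activity in inhibited cells.

The student's table, however, makes no claim about donor exosomes or about how a compound acts. A vehicle comparison answers her whole question. She should leave the exosomes frozen and run drug against DMSO.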